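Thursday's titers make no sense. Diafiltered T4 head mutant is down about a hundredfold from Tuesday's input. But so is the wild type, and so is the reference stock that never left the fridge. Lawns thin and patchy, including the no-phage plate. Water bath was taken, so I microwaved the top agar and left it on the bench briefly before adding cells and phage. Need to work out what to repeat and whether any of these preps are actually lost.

My preps are probably fine. The untouched reference dropped too, and the no-phage lawn was poor, so the assay failed. Most likely the top agar was too hot and killed the cells. I only need to repeat the titers.

- I'll hold fully melted top agar at 48 °C for 30 minutes, using a heat block if the bath is taken.
- I'll plate fresh dilutions of both preps, any saved input and the reference on a fresh culture, with a no-phage control.
- If lawns stay patchy, I'll restreak the host and make new agar.

Once the reference reads normally, any remaining drop in a prep is real, after correcting for volume. Until then, I'll keep everything at 4 °C and disregard Thursday's numbers.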